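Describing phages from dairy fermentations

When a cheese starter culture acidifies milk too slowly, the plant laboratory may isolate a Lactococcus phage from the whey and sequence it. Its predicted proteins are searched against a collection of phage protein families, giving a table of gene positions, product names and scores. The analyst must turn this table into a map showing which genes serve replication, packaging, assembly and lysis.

Such tables arise by inheritance: related proteins are clustered, the cluster receives a name, and each new match acquires it. A naming error therefore spreads with excellent scores. In the September 2021 PHROG release, for instance, phrog_800 is called a small terminase subunit. In Kuttervirus it duplicates that role, lies among nucleotide metabolism genes and matches deoxynucleoside kinase structures, making a kinase the better prediction. How common such errors are is unclear, so test the dairy table directly.

1. Confirm membership with HHblits profiles built against UniRef30, requiring at least 80% probability and an E-value no greater than 1e-4.
2. Mark normally single roles that appear twice.
3. Search every profile, named or not, against pdb70. Consider hits above 80% probability and below an E-value of 1e-3, and inspect coverage.
4. Ask which function suits the adjacent genes.
5. Rename when structure and context support the same alternative, recording the original label, release and evidence. Mark unresolved cases uncertain.

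Verify that relatives share the arrangement and that essential roles remain filled. Odd position alone is insufficient, because phage genomes are mosaic.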